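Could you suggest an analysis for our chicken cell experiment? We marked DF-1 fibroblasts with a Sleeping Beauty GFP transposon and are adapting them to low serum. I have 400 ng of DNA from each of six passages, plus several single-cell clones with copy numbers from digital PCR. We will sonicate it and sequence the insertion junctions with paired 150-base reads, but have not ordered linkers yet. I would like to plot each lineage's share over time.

Order linkers with a unique molecular identifier (UMI), using two random six-base blocks around a fixed anchor. Counting shear lengths would flatten any winning lineage, even with statistical correction, because it runs out of new lengths.

Save UMIs before trimming and discard anchor mismatches. Map with BWA-MEM, requiring confident placement, 60 aligned bases and a perfect match at the first three bases beyond the transposon. Do not add the customary 95% BLAT identity filter. If DF-1 differs from the chicken reference beside an insertion, that filter can reject almost every read from the lineage, however abundant it is.

Set ambiguous hits aside, merge positions within about seven bases, and plot each site's distinct UMIs divided by the sum across sites.

Run your clones first, since the supporting evidence comes from a single cell line. A clone with k copies should show k major sites near 1/k each. Then dilute a single-copy clone into pool DNA from 0 to 100%, including 50% and 75%. Choose the settings with the lowest mean squared error, check every clone for dropout, and keep those settings for all passages.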